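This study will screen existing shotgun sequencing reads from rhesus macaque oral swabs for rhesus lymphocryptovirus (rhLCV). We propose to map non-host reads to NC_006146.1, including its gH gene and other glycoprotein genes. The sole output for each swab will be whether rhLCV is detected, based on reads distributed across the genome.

The choice of reference matters when rhLCV gH is to be synthesised or its yield interpreted. NC_006146.1 contains three extra base pairs near gH codon 614 relative to the same-strain clone PX501811, and its gH is reported to be much harder to express in mammalian cells. Our endpoint is read identification. A difference confined to a few codons will not alter a call supported across the genome, whatever it does to the protein.

We will trim adapters and low-quality bases, subtract host reads and remove duplicates. The remaining reads will be mapped competitively to NC_006146.1 and related herpesvirus genomes, with repeats and low-complexity regions masked. A positive call will require uniquely assigned reads in several separate regions, above a threshold fixed in advance using extraction blanks. We will record the read count and breadth of coverage supporting each call.

No gH edit or second mapping is needed for this purpose. The analysis will use NC_006146.1 as deposited.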